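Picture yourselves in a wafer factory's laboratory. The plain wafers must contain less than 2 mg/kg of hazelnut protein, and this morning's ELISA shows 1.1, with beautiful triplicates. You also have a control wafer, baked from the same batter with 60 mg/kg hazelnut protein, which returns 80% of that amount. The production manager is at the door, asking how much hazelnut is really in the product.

You will want to answer 1.4. But the fraction an assay recovers can itself depend on how much is there. With egg in cookies, trace recovery can be half the high-level value, and triplicates reveal nothing of it. Hazelnut needs its own check, because a similar drop would put you near 2.8.

So hold the wafers. Bake hazelnut into references at zero, half, one, two and five times the limit, measure them beside your sample, and interpolate between the neighbouring readings. Always measure recovery at the concentration you must judge.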